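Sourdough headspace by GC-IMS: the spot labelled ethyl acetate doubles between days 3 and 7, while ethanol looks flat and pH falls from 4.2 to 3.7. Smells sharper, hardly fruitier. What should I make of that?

The falling pH and sharper smell suggest acid is building up, but check the spot's identity before reporting more ethyl acetate. On low-polarity columns, acetic acid can match the ester in both retention and drift time, though some setups separate them. The rise could also be real ester, since yeasts make it, it can smell solvent-like, and even several hundred mg/L of acid may give no signal.

Run separate aqueous standards of acetic acid, ethyl acetate and diacetyl, which can overlap another acid spot. Assay acetate in both doughs by enzyme kit or HPLC, then bring a day 3 portion to the day 7 acetate level and pH. If the spot does not grow, acid is unlikely to explain it. Also adjust a day 7 portion to pH 7 and run it promptly. Ester will persist, while acid should disappear. If both contribute, use a wax column.

Flat ethanol may just mean its signal is saturated, so rerun both days diluted. The response is curved, so you also need a calibration before reading a doubled spot as a doubled concentration.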